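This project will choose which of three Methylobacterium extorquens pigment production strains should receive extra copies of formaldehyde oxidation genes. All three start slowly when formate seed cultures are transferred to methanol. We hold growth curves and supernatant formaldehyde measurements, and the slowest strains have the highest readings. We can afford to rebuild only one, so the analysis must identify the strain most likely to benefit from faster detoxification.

High supernatant readings arise either when formaldehyde accumulates in cells and overflows or when it escapes too easily from a normal internal pool. Both can accompany slow starts. Ranking on our existing data could therefore direct the rebuild toward a strain with no excess to detoxify.

Selection will instead depend on internal concentration and survival. We will inoculate the candidates and wild type at OD600 0.2, with lanthanides matched, and sample at intervals of two to three hours throughout the lag. Each sample will supply colony counts and a thoroughly drained pellet from 5 mL. After bead-beating, we will quantify formaldehyde with Purpald and divide the amount in the whole lysate by the combined volume of the harvested cells.

A strain will qualify if its internal level exceeds that of wild type as its viability drops. One that remains normal in both respects while releasing formaldehyde and formate will be investigated for carbon loss. If none qualifies, we will postpone construction. These criteria have limited, correlational support, so we will repeat the measurements after any rebuild.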